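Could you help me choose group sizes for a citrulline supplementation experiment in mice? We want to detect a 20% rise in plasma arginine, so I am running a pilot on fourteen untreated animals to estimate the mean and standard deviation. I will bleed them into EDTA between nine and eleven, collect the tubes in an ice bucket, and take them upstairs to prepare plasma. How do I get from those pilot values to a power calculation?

Mouse blood can keep losing arginine on ice, probably because arginase converts it to ornithine. Two hours can leave arginine below 20 µM and ornithine above 150 µM, even after a clean draw. Uneven losses would distort both your mean and your standard deviation.

Bring the centrifuge downstairs, spin each tube immediately, and quick-freeze the plasma for storage at −80°C. Then calculate power using that standard deviation and a difference of 20% of that mean. Evidence for the loss is preliminary, but you can check it by comparing immediately spun and held portions of the same blood.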